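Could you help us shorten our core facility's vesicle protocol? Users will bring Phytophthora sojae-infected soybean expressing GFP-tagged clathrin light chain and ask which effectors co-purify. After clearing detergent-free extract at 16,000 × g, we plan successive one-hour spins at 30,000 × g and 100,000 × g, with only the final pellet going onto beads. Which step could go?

The last spin is the candidate, but test before cutting it. In Nicotiana benthamiana, tagged P. infestans RXLR effectors co-purify chiefly from the 30,000 × g pellet you would discard, perhaps reflecting carriage in larger compartments. Soybean might behave otherwise.

Immunopurify both pellets separately from one extract, since crude blots can show bait and effector in each. Run eluates from equal tissue amounts together, probing for effector, clathrin and an ER marker. If the slower pellet gives clearly more effector without ER, drop the final spin. If they match, keep both.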